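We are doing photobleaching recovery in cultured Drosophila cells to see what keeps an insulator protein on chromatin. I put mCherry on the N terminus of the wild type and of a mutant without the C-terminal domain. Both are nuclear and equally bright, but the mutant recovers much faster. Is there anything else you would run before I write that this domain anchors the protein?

Move mCherry to the C terminus of both proteins and repeat the bleaching. In its present position it might cover another chromatin contact, which the wild type can do without but the mutant needs. Equal brightness would not reveal that.

Then titrate purified, untagged versions against 20, 40 and 60 bp DNA, because probe length can also change whether a domain seems necessary. Call it required only if binding is lost throughout, and favour untagged results in a disagreement. Until then, limit your statement to the N-terminal fusions.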